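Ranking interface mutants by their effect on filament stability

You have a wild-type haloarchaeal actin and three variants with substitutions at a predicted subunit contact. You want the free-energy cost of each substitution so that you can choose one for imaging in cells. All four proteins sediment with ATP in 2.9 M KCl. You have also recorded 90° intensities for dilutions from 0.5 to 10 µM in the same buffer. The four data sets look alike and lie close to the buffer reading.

Do not conclude that the variants are equivalent or inactive. The energy calculation needs a critical concentration (Cc) for each protein, and these readings contain no measurable breakpoint. Haloarchaeal actin can form sedimentable polymer that scatters too weakly to detect. The main remedy is a crowding agent, which probably gathers filaments into brighter bundles.

1. Quantify each stock, using BCA if the protein lacks tryptophan.
2. Obtain PEG-free reference values. Incubate dilutions with 2.5 mM MgATP for three hours at 37 °C and spin at about 436,000 × g for 30 minutes. Take Cc from the x-intercept of pelleted versus total protein, because inactive protein can keep the supernatant rising.
3. Exchange fresh protein into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.
4. Test each protein's top concentration with and without 17.6% PEG 8000, starting with 3 mM MgATP. Run matched ADP and protein-free tubes. Tune the PEG until only ATP gives a clear signal. Inspect for crystals and track the final KCl concentration, since PEG can lower its solubility.
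5. Using one PEG level for all four proteins, prepare series that span each pelleting Cc, with several points below it. Incubate for three hours at 37 °C and read at 90° and 315 nm. Reread some later to verify the plateau.
6. Subtract PEG-containing blanks and fit I = b + m·max(0, C − Cc), with total protein C, baseline b and slope m.
7. Calculate the apparent ΔΔG = RT ln(Cc,variant/Cc,wild type), with T = 310 K. Positive values mean weaker assembly.
8. Repeat the calculation with the pelleting values and report both as apparent. The estimates can agree closely, but crowding may shift variants unequally.

These conditions derive from one protein, so let your pilot settle the PEG level and timing. PEG bundles can be unusually stable, and their behavior will not predict turnover in cells.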